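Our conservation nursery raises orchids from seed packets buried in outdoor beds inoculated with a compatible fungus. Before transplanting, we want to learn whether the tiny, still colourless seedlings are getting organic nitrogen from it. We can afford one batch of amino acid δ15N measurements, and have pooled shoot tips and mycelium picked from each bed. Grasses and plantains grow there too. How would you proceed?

Submit several of those green neighbours from every bed as well. For glutamic acid and phenylalanine individually, work out how far the seedlings sit above the neighbours' average and above the mycelium. Look for both clearly exceeding the neighbours' range, with phenylalanine further above the mycelium.

Avoid the customary glutamic acid minus phenylalanine index. Fungus-fed plants leave the former almost unchanged but can enrich the latter by some 10–20‰, so successful seedlings could appear self-feeding. This extrapolates from scant adult data, so confirm it with a 15N tracer.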